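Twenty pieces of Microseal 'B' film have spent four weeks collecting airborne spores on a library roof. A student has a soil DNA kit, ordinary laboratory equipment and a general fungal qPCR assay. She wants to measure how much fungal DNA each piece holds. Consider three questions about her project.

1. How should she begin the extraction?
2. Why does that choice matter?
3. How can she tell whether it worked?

1. She should bead-beat the film itself in lysis buffer, folded loosely so that beads reach the sticky face. This requires an adhesive that survives beating, as hers does.

2. The tempting alternative, soaking spores off in acetone or ethanol and extracting the evaporated residue, can erase the qPCR signal. Beating the film yields roughly as much DNA as pipetting the spores straight in.

3. Because supporting evidence is limited, she should dry known spore doses onto spare film overnight and extract equal doses without film. The ratio of their copy numbers should approach one.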